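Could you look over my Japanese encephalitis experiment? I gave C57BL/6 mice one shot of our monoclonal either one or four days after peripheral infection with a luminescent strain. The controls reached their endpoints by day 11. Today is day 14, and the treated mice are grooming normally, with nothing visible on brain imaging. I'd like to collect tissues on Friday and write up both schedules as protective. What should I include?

Please postpone Friday's collection and keep them for about four months. One shot may only delay encephalitis, even in immunocompetent mice. Virus can bounce back two to three weeks after dosing, with deaths beyond two months, so blank scans and outlasting controls don't establish protection. Keep imaging the injection site, spine and brain, then test survivors by quantitative RT-PCR. Compare final survival for each schedule, since earlier usually wins but isn't guaranteed to. Experience varies between labs, so use this follow-up to check whether your model relapses.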